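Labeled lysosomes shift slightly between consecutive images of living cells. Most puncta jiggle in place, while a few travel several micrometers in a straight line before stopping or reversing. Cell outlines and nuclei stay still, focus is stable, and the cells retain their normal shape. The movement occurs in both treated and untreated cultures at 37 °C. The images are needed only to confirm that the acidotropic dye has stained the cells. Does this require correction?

No correction is needed. Lysosomes in living cells at 37 °C normally jiggle in place and occasionally make straight runs along microtubules, with pauses and reversals. The stationary nuclei and outlines rule out stage drift, and the same behavior in both cultures gives no reason to suspect the treatment.

To document the staining:

1. Take a single frame of a few representative fields, using the same settings for both cultures. Exposures of about 50 to 200 ms usually keep moving puncta sharp.
2. Save a matching transmitted-light image to show that the puncta lie within cells.
3. Focus in transmitted light and keep excitation low, since acidotropic dyes bleach and prolonged illumination can damage labeled lysosomes.

Avoid averaging frames or projecting a slow z-stack, which can make one moving lysosome appear as a streak or several spots. There is no need to cool or fix the cells, and fixation often weakens the signal. Distinct cytoplasmic puncta above background are enough to confirm that the dye has worked.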